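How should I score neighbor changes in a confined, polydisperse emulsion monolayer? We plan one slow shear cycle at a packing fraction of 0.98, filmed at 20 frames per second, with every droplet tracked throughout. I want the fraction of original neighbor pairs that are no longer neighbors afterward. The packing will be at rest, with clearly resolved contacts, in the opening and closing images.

Scoring rearrangements can involve deciding when a gradual change becomes a sudden event, and slow forcing doesn't ensure a slow finish. In emulsions like yours, contacts can collapse, for unknown reasons, with about one junction width of flat length remaining. Extrapolating smoothly to touching junctions would then place the exchange too late.

That matters when the answer depends on the length or strain at which an exchange starts. Yours depends only on who touches whom in two resting images. A lost contact counts once, whether it dwindled away or vanished between frames.

Use ordinary neighbor lists. Segment the opening and closing images, list the pairs sharing a contact, and match droplet identities through your tracks. Divide the number of original pairs missing from the final list by the number in the first.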